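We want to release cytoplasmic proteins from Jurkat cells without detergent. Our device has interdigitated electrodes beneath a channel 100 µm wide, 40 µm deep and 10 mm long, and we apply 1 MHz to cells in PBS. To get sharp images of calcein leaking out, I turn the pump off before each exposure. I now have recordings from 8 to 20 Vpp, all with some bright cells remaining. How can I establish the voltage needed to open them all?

Leave the pump on, even though the pictures will blur. In PBS at 1 MHz, expect negative dielectrophoresis to park idle cells over the electrode centres, where the field is weakest. Your bright cells may simply have escaped the edges that flow would sweep them across.

Begin at 20 µL/hr, which gives about 1.4 mm/s and a 7 second passage. Confirm that fluorescent cells traverse the chip without power, then apply 20 Vpp. After several passages, compare entrance and exit. You want bright streaks upstream, none downstream, and no growing deposit on the array. Streaks should resume with the field off.

If the exit clears, descend in 1 V increments, with cooling pauses, to find the last voltage that does so. Otherwise, try slower flow. Build a curve of minimum voltage against speed and read your setting from it.

Experience with this approach rests on red cells, so their voltages may not suit yours. Count intact cells in the effluent, since dye loss alone does not prove rupture. Measure outlet temperature too, and keep exposures short to protect your proteins.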